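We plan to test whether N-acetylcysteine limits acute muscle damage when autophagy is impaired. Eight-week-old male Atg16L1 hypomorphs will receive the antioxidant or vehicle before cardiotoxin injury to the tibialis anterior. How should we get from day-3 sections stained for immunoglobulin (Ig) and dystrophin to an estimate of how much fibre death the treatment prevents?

Ig enters permeable fibres, so Ig-positive count = dead fibres + leaky survivors. In hypomorphs, unlike wild-types, unquantified day-3 images show Ig and displaced dystrophin in most normal-looking fibres outside the lesion. These apparently survive, since by day 6 that region is Ig-negative with sarcolemmal dystrophin. A lower total after treatment could therefore simply mean less leakage.

It follows that you should count these fibres separately in each arm, then compare the region in day-6 animals with uninjured mutants. Add them to the deaths only if regenerating fibres have replaced it.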